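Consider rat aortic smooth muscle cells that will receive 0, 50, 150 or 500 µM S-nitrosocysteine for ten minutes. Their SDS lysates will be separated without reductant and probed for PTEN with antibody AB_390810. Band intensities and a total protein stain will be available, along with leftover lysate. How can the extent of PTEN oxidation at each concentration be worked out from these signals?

A quick oxidized/(oxidized + reduced) calculation would come out too low, because this antibody detects oxidized PTEN poorly under these conditions.

Let f be the oxidized fraction, e its relative detection efficiency, and T the signal from fully reduced PTEN. The reduced band is R = T(1 − f), and the oxidized signal is O = Tef. Therefore:

O/(O + R) = ef/(1 − f + ef).

For partial oxidation, this equals f only when e = 1. Purely as an illustration, e = 0.1 makes 60% read as 13%. The true e is unknown.

R does not contain e. If T is constant, 1 − R(treated)/R(untreated) therefore tracks oxidation, as an index rather than a calibrated fraction. Normalize R to total protein, never to O + R, which shrinks as f rises.

DTT restores the reduced band and so supplies T. Split each lysate and blot equal loads with and without DTT together. If O + R matches T at every dose, the ratio stands. If it falls short while DTT restores the control level, report loss of reduced PTEN.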